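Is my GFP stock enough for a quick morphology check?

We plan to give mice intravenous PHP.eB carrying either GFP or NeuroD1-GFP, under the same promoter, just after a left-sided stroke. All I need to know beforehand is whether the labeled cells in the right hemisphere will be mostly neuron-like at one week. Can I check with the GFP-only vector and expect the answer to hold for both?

Yes, you can. You are looking at the hemisphere opposite the stroke, and on that uninjured side both vectors mainly label neuron-like cells.

The time to distrust this substitution is when you want to know what an intravenous vector labels in the injured tissue. Around the lesion at one week, something like half of the cells marked by GFP alone are endothelial, while for NeuroD1-GFP the figure is close to 1%. Anyone planning counts or a sort from that region should first run both constructs in stroke mice with their intended dose, route and timing. Your question doesn't involve that tissue, and it asks only for the majority cell shape, on which the two vectors agree.

Go ahead with the GFP stock at your planned dose. Notch the brains so that left and right can't be swapped during mounting, sample the same right-hemisphere regions in each mouse on day 7, and score morphology as you normally would. Use that answer for both vectors.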